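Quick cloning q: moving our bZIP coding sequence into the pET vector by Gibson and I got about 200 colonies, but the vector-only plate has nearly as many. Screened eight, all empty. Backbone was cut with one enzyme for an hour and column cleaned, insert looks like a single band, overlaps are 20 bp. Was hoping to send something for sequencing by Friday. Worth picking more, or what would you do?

I wouldn't pick more. That background most likely comes from uncut or reclosed vector, so remake the backbone.

1. Amplify it from about 1 ng of plasmid with a high-fidelity polymerase, keeping ends that match your overlaps, then treat with DpnI and clean up. Without suitable primers, digest 1 µg for three hours, dephosphorylate and gel purify, adding a second enzyme if your overlaps allow.
2. Assemble 50 ng with a threefold molar excess of insert for 30 to 60 minutes at 50 °C.
3. Transform alongside a vector-only control and unassembled backbone. Colonies from the latter point to uncut plasmid.

Transforming by Wednesday allows colony PCR and cultures on Thursday, then minipreps on Friday. If you can't make that, screen 48 existing colonies in pools and sequence a positive colony's PCR product.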